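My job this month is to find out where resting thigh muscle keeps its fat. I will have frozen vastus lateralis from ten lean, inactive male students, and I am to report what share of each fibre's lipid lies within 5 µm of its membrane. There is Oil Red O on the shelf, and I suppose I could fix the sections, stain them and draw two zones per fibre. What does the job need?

My answer will depend on the dye. Oil Red O would put nearly half the signal in that rim, while BODIPY 493/503 would put just over a quarter there. Nobody needs me to settle why before I choose: BODIPY finds about twice as many droplets and gives more repeatable content readings. I could not claim that fibres favour edge storage from Oil Red O alone. So I will order BODIPY, outline the fibres with laminin, image within a day at uniform thresholds, and divide rim stained area by whole-fibre stained area.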